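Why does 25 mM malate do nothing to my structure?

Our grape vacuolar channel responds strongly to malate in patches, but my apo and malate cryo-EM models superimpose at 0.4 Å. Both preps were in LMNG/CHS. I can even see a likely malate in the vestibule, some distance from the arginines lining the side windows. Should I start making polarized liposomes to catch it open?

Make a prep without cholesteryl hemisuccinate first. Its sterol can sit in those windows with its succinate on the arginines that malate needs, which seems to favor a lipid-plugged pore. Because CHS accumulates in micelles, even 25 mM malate may fail to displace it. Your vestibule density doesn't tell you what occupies the other sites.

Look for sterol density beside the arginines, then leave CHS out of every buffer, starting at extraction. Dodecyl maltoside followed by exchange into LMNG can work, but otherwise stick to your protocol. Freeze both apo and malate grids so you can tell which changes the ligand causes.

Run equally thorough C1 classifications on the pore and windows for old and new data. Look for lost plugs and shifted side chains, which backbone RMSD easily misses. Measure radii with and without modeled lipids, remembering that bare chloride needs roughly 1.8 Å and that width alone doesn't prove conduction.

This explanation rests on a single channel. If your classes stay the same without CHS, go make those liposomes.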